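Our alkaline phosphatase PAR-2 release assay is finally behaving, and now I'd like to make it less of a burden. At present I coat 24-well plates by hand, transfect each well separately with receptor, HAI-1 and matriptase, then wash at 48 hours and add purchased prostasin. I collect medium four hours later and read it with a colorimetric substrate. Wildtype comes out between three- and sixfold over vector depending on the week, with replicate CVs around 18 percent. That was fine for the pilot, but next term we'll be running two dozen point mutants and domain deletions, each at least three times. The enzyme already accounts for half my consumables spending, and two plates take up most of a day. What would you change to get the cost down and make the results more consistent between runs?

I'd move to 96-well plates and transfect in bulk. Dropping from about 300 to 50 microliters cuts enzyme per well sixfold, and pooling removes much of the scatter from separate transfections.

I'd also replace purchased enzyme with cotransfected full-length, active prostasin, though you lose the defined start time. Besides saving money, this guards against a false negative: matriptase that can't undergo activation cleavage can stay silent with soluble prostasin even when wildtype responds, probably because it needs prostasin anchored in the same membrane.

Make one receptor and HAI-1 master mix, split it, and add each matriptase construct at your current ratio, plus prostasin plasmid or empty vector. Mix the complexes with suspended cells and dispense about 25,000 cells and 100 ng DNA per well into purchased poly-D-lysine plates. Two dozen mutants in triplicate, with and without prostasin, fit on two plates with controls. Keep your timings and wash gently with a multichannel.

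For consistency between weeks, use single large DNA preps and a narrow passage range. Measure the phosphatase remaining on the cells too, and calculate percent released. Then express the prostasin-induced increase relative to wildtype on that plate, since fold over vector magnifies small background changes. Check surface expression of weak mutants, especially deletions.

First run one wildtype pilot titrating prostasin plasmid and purchased enzyme side by side, choosing a dose giving about 80 percent of maximum. If the color is too faint, develop longer or use a chemiluminescent substrate.

If you stay with purchased enzyme, use single-use aliquots from one lot and retest negative mutants by cotransfection before calling them inactive.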